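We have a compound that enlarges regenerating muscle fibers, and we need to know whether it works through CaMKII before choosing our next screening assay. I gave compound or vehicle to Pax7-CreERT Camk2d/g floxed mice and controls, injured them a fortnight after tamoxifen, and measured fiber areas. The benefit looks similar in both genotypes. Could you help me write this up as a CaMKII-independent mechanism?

Hold that claim, because your compound may have acted on residual CaMKII. Early evidence indicates that nondividing satellite cells keep it for upwards of three months after gene excision. You can check by immunoblotting them straight after isolation.

Rather than extending the delay, put new tamoxifen-treated cohorts through injury and eight weeks of recovery without compound, so proliferation can thin out the protein. Demonstrate its loss in myoblasts from animals reserved for blotting. Then damage the same muscle again, give compound or vehicle, and test the genotype-by-treatment interaction on day-14 fiber areas.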